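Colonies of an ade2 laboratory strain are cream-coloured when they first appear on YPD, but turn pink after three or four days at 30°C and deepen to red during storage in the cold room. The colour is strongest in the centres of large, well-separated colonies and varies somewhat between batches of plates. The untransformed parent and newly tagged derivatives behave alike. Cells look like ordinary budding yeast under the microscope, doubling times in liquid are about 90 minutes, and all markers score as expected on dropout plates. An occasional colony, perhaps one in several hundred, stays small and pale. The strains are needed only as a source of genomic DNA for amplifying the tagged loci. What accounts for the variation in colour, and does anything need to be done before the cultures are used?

This is normal behaviour for an ade2 strain, and nothing needs to be done before making genomic DNA.

Young colonies are cream because adenine in the YPD keeps their own purine synthesis turned down. Once that supply runs low, the pathway switches on, and the intermediate ahead of the missing Ade2 step accumulates in the vacuole, where it forms a red pigment. Colour is strongest where cells are oldest and adenine is most depleted, and it continues to develop in the cold. Plate batches differ because the adenine content of yeast extract varies.

The occasional small, pale colonies are most likely spontaneous petites, which cannot respire and develop little pigment. One in several hundred is unremarkable. They would fail to grow on glycerol, but there is no need to test them for this purpose.

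Pick an ordinary, well-sized pink or red colony, grow it overnight in 2 to 5 ml of YPD, and prepare DNA as usual. The pigment will not interfere with the extraction or PCR. If the strains are later used for fluorescence microscopy, add adenine at about 40 to 100 mg per litre and image in log phase, since the pigment makes the vacuoles autofluorescent.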